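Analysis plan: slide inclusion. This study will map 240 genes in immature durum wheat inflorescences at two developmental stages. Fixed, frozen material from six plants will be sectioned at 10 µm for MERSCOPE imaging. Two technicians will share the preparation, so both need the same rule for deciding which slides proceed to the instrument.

Slides will qualify on reduced autofluorescence and distinct DAPI-stained nuclei once digestion is complete. Transparency will not be required, because this tissue can yield good data while still visible. Proteinase K digestion will last one day at 47 °C, followed by one to four days in enzyme-free clearing buffer at 37 °C. We will assess DAPI-channel background at matched settings before and after a 3–8 hour photobleach in 70% ethanol, ahead of hybridization, and again before run-day staining. Persistently bright slides will receive another 3 hours. As no validated threshold exists, our first runs will calibrate acceptance.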